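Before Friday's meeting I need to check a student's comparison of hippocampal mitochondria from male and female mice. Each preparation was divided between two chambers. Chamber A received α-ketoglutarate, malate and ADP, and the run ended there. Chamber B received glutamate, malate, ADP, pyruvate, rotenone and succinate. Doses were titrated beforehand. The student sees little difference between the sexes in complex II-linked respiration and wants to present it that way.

A succinate plateau at the end of a sequence is produced in the presence of everything added earlier to that chamber. Rotenone shuts down complex I, but it leaves aspartate aminotransferase free to make or consume oxaloacetate, which inhibits complex II. That is the likely reason why a run started on α-ketoglutarate and malate can give low succinate rates and make different groups look alike.

So I need to follow where the α-ketoglutarate went. It entered chamber A only, and that run never received succinate. Every succinate rate comes from chamber B, a separate portion supplied with glutamate, which draws oxaloacetate down. This is already the background I would choose for the comparison, and nothing in A can affect it.

I'll do the ordinary analysis, then. I'll take the steady succinate rate from B, divide by mitochondrial protein, and compare the sexes using one value per animal. The student can present that estimate with its uncertainty, and show A separately as α-ketoglutarate-supported respiration. The substrate choice calls for no extra runs or caveat.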